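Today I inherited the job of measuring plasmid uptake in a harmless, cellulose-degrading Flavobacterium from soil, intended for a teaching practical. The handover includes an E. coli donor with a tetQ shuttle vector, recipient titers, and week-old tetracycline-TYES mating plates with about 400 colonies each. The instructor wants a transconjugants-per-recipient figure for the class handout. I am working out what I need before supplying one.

I should repeat this beside a matched plasmid-free donor mating, and prepare a vector with aac(6′)-aph(2″) replacing tetQ. These 400 colonies prove nothing yet, since F. psychrophilum can give hundreds of false positives on tetracycline-TYES by days 6–7. In that species, 10 µg/mL gentamicin should give genuine transconjugants in 3–4 days and an empty control.

I cannot assume that my soil isolate behaves likewise, so I will test both drugs and look daily. The handout figure will come from a selection whose control stays blank, with restreaked colonies verified by plasmid extraction.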